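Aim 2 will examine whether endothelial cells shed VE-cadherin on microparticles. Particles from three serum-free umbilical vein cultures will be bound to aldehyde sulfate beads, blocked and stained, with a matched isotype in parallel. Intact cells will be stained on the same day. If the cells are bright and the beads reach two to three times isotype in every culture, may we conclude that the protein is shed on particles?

Reviewer's comment: The inference treats two different probes as interchangeable in everything except their target. Yet each binding protein has its own tendency to adhere to unrelated material, and a gap between two of them can arise from that alone. Good performance on a large, target-rich object says little about a faint signal on a different one.

The bright cells thus show that the antibody can find VE-cadherin, but not what holds it on the beads. Microparticles without an antigen can stain above isotype and particle-free controls, and latex may add binding of its own. Both errors favour the hypothesis, so the aim could report shedding where there is none.

I ask for two additions. The essential one is microparticles from cells verified to lack VE-cadherin, for example T-cell and B-cell lines. These should be prepared identically, loaded in equal amounts, and stained with the same conjugate at the same concentration. The other is each antibody on blocked, unloaded beads, because experience with blocking varies between laboratories. If those beads remain fluorescent, the applicants should try staining and washing particles before coupling, retaining the lymphoid particles in that procedure.

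No multiple of isotype should serve as the criterion. The conclusion is justified only if endothelial minus lymphoid fluorescence consistently exceeds the scatter among independent lymphoid preparations.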